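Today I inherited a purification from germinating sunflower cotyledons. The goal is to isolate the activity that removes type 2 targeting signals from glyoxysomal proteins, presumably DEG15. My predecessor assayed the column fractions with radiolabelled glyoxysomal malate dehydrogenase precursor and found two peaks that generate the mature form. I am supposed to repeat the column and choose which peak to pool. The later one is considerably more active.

Picking the stronger peak could mean spending months purifying the wrong thing. Seedlings are full of proteases, and this precursor's junction is susceptible enough for an unrelated cysteine endopeptidase to cut it correctly. Even finding DEG15 in a peak would not settle matters. In watermelon, the dimer appears to do the specific processing while the monomer is a general protease.

I will therefore pool only fractions that mature both thiolase and glyoxysomal citrate synthase precursors. The old substrate stays merely to show that a protease is present.

First I will make the labelled precursors and remove aggregates at 50,000 × g for 20 minutes. Then I will take fractions straight off the column and check DEG15 integrity by gel and blot, since waiting overnight at 4°C invites degradation.

Next come reactions of 10 µL fraction plus 10 µL precursor at 30°C, read at three hours and the following morning. I will compare 2 mM calcium and calmodulin against 2.5 mM EDTA/EGTA. I want discrete products aligned with mature standards and absent with buffer or inactivated enzyme. Chelator sensitivity would add confidence. Each peak also gets 0.13% β-casein at 30°C, with samples at 0, 4 and 24 hours, to expose general digestion.

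Could bacterial DEG15 be my positive control? I cannot count on it, because it may be soluble yet process neither deciding substrate, even with calcium and calmodulin. Authentic plant dimer would be better for confirming cleavability and setting a cutoff, especially as these reaction conditions still need validation.

If neither peak passes, I will not relax the rule. I can test sunflower DEG15 separately in a deg15 knockout plant, retaining its targeting signal and confirming that the protein accumulates. There, blots for precursor and mature thiolase and malate dehydrogenase would both be meaningful.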